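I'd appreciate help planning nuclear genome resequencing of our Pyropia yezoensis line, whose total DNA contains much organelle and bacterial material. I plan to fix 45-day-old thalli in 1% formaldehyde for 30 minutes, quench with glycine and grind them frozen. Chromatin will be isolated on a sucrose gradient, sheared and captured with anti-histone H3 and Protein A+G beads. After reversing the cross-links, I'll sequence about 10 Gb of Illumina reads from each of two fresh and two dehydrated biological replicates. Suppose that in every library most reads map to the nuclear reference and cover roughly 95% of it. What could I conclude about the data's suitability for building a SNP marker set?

Histone immunoprecipitation was developed largely in animal cells and yeast. It relies on nucleosomal DNA, a recognizable histone and recoverable chromatin. Pyropia has nucleosomes and highly conserved H3, whereas its organelles and associated bacteria lack H3, which provides the selectivity. Its polysaccharide-rich walls could hinder extraction, but the supposed mapping and coverage would show that this obstacle had been overcome.

One concern is that nucleosome-poor or weakly captured regions could be missed. To undermine a marker set, these gaps would have to remove large chromosomal stretches. Nucleosome-free regions are generally short, vary among cells and are often recovered on fragments attached to neighboring nucleosomes. Moreover, 95% coverage limits all gaps, including those from repeats and high GC content, to about 5%. Markers need to be well distributed, but need not include every base.

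Formaldehyde damage could also create false variants, but brief 1% fixation followed by reversal is mild compared with archival tissue fixation. Scattered lesions would rarely reproduce the same allele across independent libraries. More than 5 Gb mapped to a genome of roughly 100 Mb gives about 50-fold depth or more per library before duplicate removal, ample to reject such errors.

Finally, standard variant calling often assumes diploidy, whereas these thalli are haploid. Individual blades can be genetic mosaics if their parent was heterozygous, but this should be minor in an inbred line and is handled by inspecting mixed-allele sites.

The data would therefore be suitable for building a genome-wide SNP marker set, with both fresh and dehydrated material usable. Duplicates should be removed, variants called in haploid mode, and uniquely mapping, well-covered sites retained when they agree across libraries. These SNPs will distinguish this line from the reference, so their usefulness in a particular cross will depend on the other parent's genotype.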